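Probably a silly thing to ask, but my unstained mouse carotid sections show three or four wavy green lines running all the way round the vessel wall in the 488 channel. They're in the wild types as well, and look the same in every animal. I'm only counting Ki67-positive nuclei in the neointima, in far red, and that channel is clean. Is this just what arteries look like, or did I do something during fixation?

That's just what arteries look like. The wavy lines are the elastic laminae of the media, and three or four is normal for a mouse carotid. Elastin fluoresces naturally under 488 excitation, even in unfixed tissue, and the layers crinkle when the vessel is no longer under pressure. With a clean far-red channel, they won't affect your Ki67 counts, and there is no need to quench them or change your fixation.

It's worth capturing the green channel anyway, because it gives you useful landmarks:

- The innermost line is the internal elastic lamina, so your neointima lies between it and the lumen. Draw that region using green and DAPI with Ki67 hidden, so that positive cells don't influence the outline.
- The outermost line is the external elastic lamina, which lets you measure medial area and the intima-to-media ratio from the same image.

Report Ki67-positive nuclei as a percentage of all neointimal nuclei, and decide beforehand whether to include the endothelial cells lining the lumen.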